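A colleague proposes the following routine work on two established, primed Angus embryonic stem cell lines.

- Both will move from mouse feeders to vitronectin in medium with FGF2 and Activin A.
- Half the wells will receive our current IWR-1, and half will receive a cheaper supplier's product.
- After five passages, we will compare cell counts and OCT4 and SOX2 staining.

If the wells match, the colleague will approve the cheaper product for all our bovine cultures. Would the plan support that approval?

**Review:** It would not, because an inactive product could pass. The plan assumes that the cells will still need IWR-1 after transfer. They lose both markers without it on mouse feeders, but in the proposed system they can keep growing and retain them for four to five passages. Experience differs between labs, so check each Angus line.

The most important addition is a set of wells with no IWR-1. After adaptation in the current product, compare those wells with each product at 2.5 µM. If omission reduces growth or either marker, that line still needs the inhibitor. If all the wells match, they say nothing about the new product's activity.

Also duplicate every condition with 3 µM CHIR99021 for the same five passages. This WNT activator causes loss of OCT4 and SOX2, and working IWR-1 prevents it.

Accept the cheaper product as active if it protects the challenged cells as well as our current stock does, while challenged cells without inhibitor lose their markers.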